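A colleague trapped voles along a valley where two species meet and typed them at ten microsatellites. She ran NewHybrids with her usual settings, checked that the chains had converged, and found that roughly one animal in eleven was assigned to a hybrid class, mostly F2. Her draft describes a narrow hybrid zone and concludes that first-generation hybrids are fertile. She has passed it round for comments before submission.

These hybrids may not exist. Species can share allele lengths by chance, and with ten loci NewHybrids can mislabel around a tenth of pure animals, even after converging. She should simulate pure genotypes from reference populations, analyze them identically, and multiply the fraction called hybrid by her sample size. Her count must clearly exceed that expectation. She should also see whether the same voles are flagged by Structure at K = 2 and in reruns on subsets, then ideally confirm them with thousands of SNPs. Meanwhile, the draft should say "putative hybrids" and drop the fertility claim.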